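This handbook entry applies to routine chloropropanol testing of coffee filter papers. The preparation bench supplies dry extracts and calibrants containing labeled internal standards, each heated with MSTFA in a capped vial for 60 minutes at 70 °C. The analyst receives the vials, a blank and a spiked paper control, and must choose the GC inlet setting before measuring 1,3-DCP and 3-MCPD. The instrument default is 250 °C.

Hastily cooling this inlet would risk carryover without improving conversion.

1. Check where silylation happens. When it happens in the liner, heat probably expels MSTFA too early, and about 100 °C can work better. That benefit varies among laboratories and needs checking with a temperature scan.
2. Confirm the recorded vial heating. These extracts have already reacted, so the liner need not retain reagent.
3. Inject at the usual 250 °C, because only vaporization and transfer remain.
4. Check the spiked control and blank before reporting, to confirm recovery and exclude carryover.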